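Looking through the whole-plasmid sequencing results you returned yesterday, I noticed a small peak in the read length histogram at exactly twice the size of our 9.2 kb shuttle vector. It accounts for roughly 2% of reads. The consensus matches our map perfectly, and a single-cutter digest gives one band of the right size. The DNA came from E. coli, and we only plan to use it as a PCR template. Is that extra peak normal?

Yes, that's normal. A small peak at about 18.4 kb is almost certainly a plasmid dimer, two copies of your vector joined head to tail in one circle. These form by recombination in E. coli, and a few percent is common even in preps from recA cloning strains.

Your other results fit. A dimer has the same sequence as the monomer, so the consensus matches your map, and a single cutter cuts it twice to give the same 9.2 kb band. It also makes no difference to PCR, because your primers see the same template.

Go ahead and use the prep as it is. About 0.1 to 1 ng in a 50 µl reaction is plenty, and if you'll be transforming the product, a DpnI digest afterward will cut down background from the template.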